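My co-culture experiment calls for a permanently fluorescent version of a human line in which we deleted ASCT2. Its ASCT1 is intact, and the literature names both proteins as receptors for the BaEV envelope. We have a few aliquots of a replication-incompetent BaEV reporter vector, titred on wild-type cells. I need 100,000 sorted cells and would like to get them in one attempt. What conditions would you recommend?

Most people would add a little extra vector and spin the plate. That falls far short, because relying on human ASCT1 cuts BaEV's effective titre by around three orders of magnitude, while spinoculation wins back less than one. Being named as a receptor says little about efficiency.

I would save the aliquots and use a VSV-G reporter, which enters independently of both transporters.

Should that be unavailable, spend one aliquot on a small dose series in your deletion line. Include wild-type cells and, for background, cells lacking both transporters, all handled alike. Count until you reach about 100 positives. Evidence for the exact penalty is limited, so this measurement should govern the plan.

From the background-corrected fraction f, obtain the efficiency r = −ln(1 − f)/MOI. Interpolate with f = 1 − exp(−r × MOI), without going beyond the doses tested. Your sorter input is 100,000/(f × recovery), and it may run to hundreds of millions. If so, collect a small population, grow it up and confirm that its receptor expression still matches the starting line.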